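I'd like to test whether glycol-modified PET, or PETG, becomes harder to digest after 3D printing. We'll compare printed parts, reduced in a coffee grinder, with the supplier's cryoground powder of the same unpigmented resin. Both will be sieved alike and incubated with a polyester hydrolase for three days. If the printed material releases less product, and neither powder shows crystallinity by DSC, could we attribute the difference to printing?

Your two samples reach the assay by different grinding routes. Sample preparation can leave its own mark on a polymer, and a test for crystals cannot exclude changes among the chains that remain disordered.

Ordinary PET illustrates the danger: grinding can convert its mobile amorphous fraction to a less degradable rigid amorphous fraction with little change in crystallinity, probably because friction heats it. That is grounds for suspecting PETG, though not proof. If it responds similarly, you would blame the printer for resistance that came from the coffee grinder.

Grind printed parts and unprinted resin identically, frozen in liquid nitrogen and kept cold, and compare each powder with its own unground source. In triplicate, calibrated first-heating scans, measure the height of the heat-capacity step at the glass transition, which counts only mobile material. Use a fully amorphous PETG reference to convert it to a fraction, and treat the noncrystalline remainder as rigid. Attribute a difference to printing only once both fractions are shown to have survived grinding unchanged.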